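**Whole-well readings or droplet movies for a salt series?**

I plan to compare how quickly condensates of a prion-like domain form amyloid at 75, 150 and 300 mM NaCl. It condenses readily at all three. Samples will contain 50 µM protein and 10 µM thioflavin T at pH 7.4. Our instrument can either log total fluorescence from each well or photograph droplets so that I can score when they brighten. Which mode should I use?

**Best answer**

Many would ask whether high salt dissolves the droplets, but you have condensation across the range.

What matters more is that scoring movies makes a visible milestone the definition of conversion. Where a process can finish without passing that milestone, the recorded times come out too long, or there are no times to record.

Brightening is that kind of milestone. Droplets fluoresce as soon as they are made, and can still be round and apparently no brighter once the sample contains amyloid. Why is an open question, and some condensates may behave differently. Still, you could end up listing a salt concentration as blocking fibril formation when it does nothing of the sort.

Log total fluorescence, and compare half-times. Seal the plate, keep temperature and agitation the same throughout, and read every 15 minutes from mixing. Subtract matching dye blanks. For wells that clearly outrun control drift, calculate (F(t) − F0)/(Fplateau − F0), with F0 taken from fresh condensates, and find when it reaches 0.5. If a curve has two phases, give each its own half-time. Repeat with independent preparations, and at each salt concentration use negative-stain electron microscopy to confirm that aged samples contain unbranched fibrils that fresh ones lack.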